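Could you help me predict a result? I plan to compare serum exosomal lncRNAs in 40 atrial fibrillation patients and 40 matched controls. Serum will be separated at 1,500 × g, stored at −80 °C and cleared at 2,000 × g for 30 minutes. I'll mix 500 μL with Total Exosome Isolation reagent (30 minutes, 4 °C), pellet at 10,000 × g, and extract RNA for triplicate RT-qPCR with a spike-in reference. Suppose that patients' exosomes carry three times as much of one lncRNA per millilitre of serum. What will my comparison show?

I'll start with what the final number is measured against. Equal serum volumes and a fixed spike-in give an amount per millilitre, which is the basis on which the threefold difference is defined. A spike added at lysis corrects for extraction and amplification losses, though not for precipitation. Incomplete precipitation still cancels if both groups lose a similar fraction, and I see little reason for matched sera to differ greatly there.

What wouldn't cancel is added background. The polymer collects proteins, lipoproteins and membrane debris, potentially including endoplasmic reticulum fragments, and freezing can break up residual platelets. But that material matters only if it carries this lncRNA. If it supplied a fifth of the control signal, with the same amount in patients, threefold would become 2.6-fold. It would have to equal the entire control exosomal signal to bring the ratio down to twofold. The two spins remove cells and large debris, and unprotected long RNA survives poorly in serum, so I would expect modest compression at most, with nothing here pointing to a dominant contaminating pool.

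I also wonder what else distinguishes the patients, and anticoagulants come to mind. Heparin can inhibit RT-qPCR, and a spike-in may not correct that equally for every target. However, this mainly concerns blood drawn during ablation or heparin treatment, and the usual oral anticoagulants don't share that effect. I would collect before any heparin, make sure that clotting is complete, and check that raw spike-in Cq values are similar between groups.

My prediction is that the comparison will show about three times as much of the lncRNA in patients, perhaps slightly less. That corresponds to a spike-normalized Cq roughly 1.6 cycles lower, provided the target is comfortably quantifiable. I would report it per millilitre of serum in an exosome-enriched fraction, since it could reflect either more vesicles or more RNA in each.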